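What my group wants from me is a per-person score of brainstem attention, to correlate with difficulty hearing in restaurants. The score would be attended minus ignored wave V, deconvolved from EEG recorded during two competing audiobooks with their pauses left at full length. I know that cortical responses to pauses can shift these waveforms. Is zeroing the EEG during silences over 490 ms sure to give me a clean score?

No, that mask suits pauses capped at 500 ms, and I can't assume it suffices for mine. Any leftover cortical shift across zero lag could make my correlation look like a brainstem finding.

I'll pick a threshold from unmasked averages around pauses of differing lengths, then zero the EEG during either narrator's qualifying silences, preserving timing. If the shift persists at negative lags, masking the response to resumed speech is worth trying first. Each passage must also be attended and ignored, to keep story differences out of the score. I'll run the correlation only once the baselines agree.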